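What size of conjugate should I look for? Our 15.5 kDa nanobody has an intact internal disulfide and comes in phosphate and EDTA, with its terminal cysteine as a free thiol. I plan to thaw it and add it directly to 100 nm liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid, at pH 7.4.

Such a densely reactive surface raises the question of whether each protein could be caught several times. That can happen after 15 minutes in 200-fold TCEP at room temperature, which apparently opens a nanobody's buried disulfide. The product runs near 25 kDa, fitting three lipids, and the remedy is 5 minutes of reduction with 4 mol% maleimide.

But those extra thiols have to be created by a reductant, and your procedure contains none. Maleimide does not open disulfides, so only the terminal cysteine offers a thiol.

Expect a single-anchor conjugate of about 18.5 kDa. Keep your formulation, couple for 2 hours at room temperature and overnight at 4 °C, and quench with cysteine as usual.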